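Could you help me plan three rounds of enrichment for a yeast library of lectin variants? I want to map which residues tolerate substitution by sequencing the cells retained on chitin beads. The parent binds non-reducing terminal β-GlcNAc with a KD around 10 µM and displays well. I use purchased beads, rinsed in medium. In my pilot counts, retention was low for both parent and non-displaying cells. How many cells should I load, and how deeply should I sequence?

First get the parent to separate from the negative control, or you will be sequencing background. Your beads probably need partial chitinase digestion. Intact chitin can expose so few chain ends that even a well-covered cell cannot make several bonds at once. Loading more cells will not fix that.

1. Save untreated beads as a reference.
2. Generate ends on the rest with *Trichoderma viride* chitinase, containing endo and exo activities. An untested first range is 0.1–1 mg/mL, pH 6, 25 °C, with samples at 15, 60 and 240 minutes.
3. Rinse thoroughly to remove competing soluble sugars.
4. Rerun your pilot with both strains on reference and digested beads. Pick the lightest treatment giving clear discrimination without bead damage.
5. Prepare one batch that way for all rounds, and measure the fraction of parent cells recovered.
6. Load at least (variants × desired recovered cells per parent-like variant)/(fraction recovered), and sequence deeply enough to count rare input variants reliably.

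Do not skip step 4, because experience with this remedy covers only one lectin and one bead supplier.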